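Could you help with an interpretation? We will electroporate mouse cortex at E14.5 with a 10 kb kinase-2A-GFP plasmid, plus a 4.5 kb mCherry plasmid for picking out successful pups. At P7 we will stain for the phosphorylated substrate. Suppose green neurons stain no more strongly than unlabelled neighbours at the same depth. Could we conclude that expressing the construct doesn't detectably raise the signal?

A negative result after mixed delivery makes me ask whether the scored cells received the active ingredient. Molecules of different sizes can part company on their way through tissue. In cortex, probably because small DNA penetrates farther, large plasmids favour later-born, superficial neurons, while small ones also label earlier-born, deeper ones.

To mislead you, though, that requires the scored label and the effector to travel separately. Your GFP and kinase share a plasmid and a transcript, so green cells express the construct wherever the mCherry goes.

So yes, that conclusion would hold for P7. Use the mixture as planned, compare green cells with their unlabelled neighbours, and treat animals as replicates.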